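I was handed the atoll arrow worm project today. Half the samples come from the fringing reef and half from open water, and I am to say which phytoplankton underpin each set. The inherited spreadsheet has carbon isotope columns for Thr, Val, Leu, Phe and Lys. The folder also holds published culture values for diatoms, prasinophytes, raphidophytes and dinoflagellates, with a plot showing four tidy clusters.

That plot used isoleucine too, and I have none. Losing Lys would be tolerable, but losing Ile probably merges diatoms with prasinophytes, my likeliest reef versus offshore contrast. Only one library supports this, so I'll check. I'll run discriminant analysis on the cultures with six amino acids and then my five, subtracting each sample's panel mean afresh, and compare leave-one-out errors for that pair. If they merge, I'll request Ile. Failing that, I'll skip assignment and compare individual centred amino acids between the two sets of worms.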